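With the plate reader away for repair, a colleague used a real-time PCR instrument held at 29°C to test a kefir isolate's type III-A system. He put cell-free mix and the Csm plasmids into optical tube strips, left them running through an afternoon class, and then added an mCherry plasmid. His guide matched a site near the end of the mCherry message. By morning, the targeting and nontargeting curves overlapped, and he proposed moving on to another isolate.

It is too soon to abandon this isolate. The main weakness is the afternoon that Csm spent in extract without the reporter. Such a lead makes Cascade repress more strongly, yet it can cost a functional Csm complex all detectable repression. That risk lies in the reaction, whichever instrument reads it.

He should cap the tubes with every plasmid already inside, including 1 nM Csm construct and 0.5 nM reporter, and collect data straight away for 16 hours. He should also include several guides near the message's 5′ end, avoiding flanks that pair with the crRNA tag. His distal site might fail under either schedule.

For each final reading, he should subtract a mix-only tube and divide by the similarly corrected nontargeting value. A template-strand guide should give roughly one. Three independent runs allow comparison by Welch's t-test.

Neither the timing nor the position effect has been widely examined. Once a guide represses, he can run both schedules with their own nontargeting tubes. Until then, overlapping curves leave the question open.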